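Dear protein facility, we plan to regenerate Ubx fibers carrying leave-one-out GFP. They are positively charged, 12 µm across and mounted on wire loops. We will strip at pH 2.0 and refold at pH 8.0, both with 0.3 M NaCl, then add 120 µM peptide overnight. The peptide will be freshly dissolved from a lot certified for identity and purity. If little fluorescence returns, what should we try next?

Most people would blame degraded peptide, but a fresh solution of a certified lot makes that unlikely.

We would look at the large surface lying beside a newly exposed binding site. A support can make so many feeble contacts with a molecule that they compete with its proper partner. People loading RNA into vesicles held on beads meet this when the beads take up RNA themselves, obscuring the real loading. Their unwanted binding adds signal because they measure what stays on the solid. Yours would remove signal, because you need the sensor to remain available. You could end up discarding a sound construct as unable to refold.

The stripped GFP probably clings to positive Ubx by the negative residues surrounding its vacant pocket, shutting peptide out. So raise NaCl to 1.0–1.25 M during both stripping and refolding. Use 100 mM glycine-HCl at pH 2.0, followed by three washes in 100 mM sodium phosphate at pH 8.0, with 1.25 M NaCl throughout. Then add your peptide in phosphate with 0.5 M NaCl, leaving some fibers without peptide for comparison. Although 0.5 M suits that final incubation, it is too little for the earlier baths. Stop short of 1.5 M, where background masks the response.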